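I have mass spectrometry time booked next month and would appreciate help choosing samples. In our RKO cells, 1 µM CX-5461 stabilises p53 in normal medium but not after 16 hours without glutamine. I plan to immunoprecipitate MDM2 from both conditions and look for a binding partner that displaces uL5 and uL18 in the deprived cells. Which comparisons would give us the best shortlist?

The treatment dose will matter most to your shortlist. At 1 µM, glutamine-starved cells can retain their pre-rRNA, so uL5 and uL18, although still produced, may never be diverted to MDM2. Their absence would mimic displacement.

Before preparing pull-downs, treat both cultures for eight hours with vehicle, 1, 3 and 10 µM. Quantify p53 and 5′ external transcribed spacer RNA relative to each culture's vehicle. You may need about 10 µM to recover both responses. Submit samples at each medium's lowest effective dose, with matched vehicles. Pursue a displacing partner only if p53 stays low despite pre-rRNA depletion.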